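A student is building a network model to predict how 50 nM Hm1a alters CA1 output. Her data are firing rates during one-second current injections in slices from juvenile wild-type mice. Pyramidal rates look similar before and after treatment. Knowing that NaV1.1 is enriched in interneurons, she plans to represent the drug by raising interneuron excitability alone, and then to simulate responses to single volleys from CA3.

**1. Do her data justify leaving the pyramidal cells unchanged?**

No. Sustained somatic current can miss a sodium channel activator's effect, probably because it skips the amplification of synaptic input in dendrites. Her model could predict unchanged or reduced output where real pyramidal cells fire more readily.

**2. What should she measure before fitting it?**

She should stimulate the Schaffer collaterals without synaptic blockers, setting each cell to spike on roughly half of ten shocks at 1 Hz. She must keep that strength constant through drug application and compare the probability change with vehicle. Only then should she find the strength that restores half-maximal probability and divide it by the original. Fiber volleys and field EPSP slopes will help reveal changes in input.

**3. What behavior will the model probably need to reproduce?**

Single shocks should fire both oriens interneurons and pyramidal cells more often, with inhibition still present. Pyramidal cells may need only about half their former stimulus. These expectations are untested for rapid trains, which would need their own recordings.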